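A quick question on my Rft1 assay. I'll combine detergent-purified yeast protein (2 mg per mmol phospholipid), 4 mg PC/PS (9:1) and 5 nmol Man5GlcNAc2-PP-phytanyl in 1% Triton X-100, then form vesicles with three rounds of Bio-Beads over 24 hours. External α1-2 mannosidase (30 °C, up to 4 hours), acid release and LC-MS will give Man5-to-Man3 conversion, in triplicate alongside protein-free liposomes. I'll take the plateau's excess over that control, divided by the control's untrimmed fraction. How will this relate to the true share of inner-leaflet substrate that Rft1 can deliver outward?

The mannosidase stays outside sealed vesicles, so your control reports the substrate that started facing outward, probably about half. With Rft1 present, inner substrate flips out and is trimmed, which keeps drawing the inner pool down. Your calculation therefore gives the fraction of that pool that became accessible.

Substrate in a vesicle with no Rft1 would stay hidden, though, so let me check the loading. At roughly 66 kDa, 2 mg per mmol is one protein per 33,000 lipids. Slow Triton removal typically gives vesicles of roughly 100 to 200 nm, with about 90,000 to 350,000 lipids each, so around three to ten copies. Random insertion would leave about 7% empty at the small end and almost none at the large end, and the larger vesicles carry more of the substrate. It would take much of your protein being lost or inactive to open a big gap.

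So your plateau value should be a good estimate of the true deliverable share, erring slightly low. I'd use the calculation as planned.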